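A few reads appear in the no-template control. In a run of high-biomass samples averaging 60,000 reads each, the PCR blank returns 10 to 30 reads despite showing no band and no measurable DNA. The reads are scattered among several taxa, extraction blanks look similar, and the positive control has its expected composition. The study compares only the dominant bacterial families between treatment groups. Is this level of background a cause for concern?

No. Ten to 30 reads is at most 0.05% of your average sample depth, far too little to affect a comparison of dominant families. A scattering like this is normal and usually reflects index misassignment or trace reagent DNA. The similarly low extraction blanks and correct positive control both support a clean run.

Go ahead with the analysis:

- Apply your usual depth and abundance filters.
- Keep the taxa seen in the blanks, and don't subtract their counts, since stray reads often come from your most abundant real organisms.
- Report the control read counts in your methods and deposit the controls with the samples.

In future runs, investigate if a blank reaches thousands of reads or shows a band at the amplicon size.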